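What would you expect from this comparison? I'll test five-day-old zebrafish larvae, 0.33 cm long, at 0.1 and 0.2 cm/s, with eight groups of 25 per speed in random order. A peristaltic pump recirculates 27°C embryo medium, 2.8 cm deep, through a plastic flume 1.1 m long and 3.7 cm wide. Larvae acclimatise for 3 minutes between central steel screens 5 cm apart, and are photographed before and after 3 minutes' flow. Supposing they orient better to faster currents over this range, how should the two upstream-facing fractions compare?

My first question is whether the larvae will feel a current with one clear direction, since no flow straighteners are mentioned and the pump, screens or walls might create eddies. The wetted section is about 10 cm², with a hydraulic diameter of about 4.5 cm. For water at 27°C, I get Reynolds numbers of roughly 50 and 100. Sustained turbulence would need values about twenty times the higher one, so viscosity should damp disturbances. The inlet may make a jet, but it has about half a metre to spread, followed by a screen that helps even it out. Fine screen wires have Reynolds numbers around one, far too low to shed vortices.

Could peristaltic pulsing confuse them? I calculate deliveries of roughly 60 and 125 mL per minute, and some ripple may reach the larvae. To spoil the comparison, though, it would have to reverse the current or swamp the twofold difference in mean speed. Flexible tubing and the free surface should soften it, leaving flow directed along the flume.

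I also wonder about larvae being swept onto the downstream screen, since even the slower current crosses the compartment in 50 seconds. But these speeds are only about 0.3 and 0.6 body lengths per second, well within their swimming ability. A few may drift back between swimming bouts, but I would not expect enough pinning to hide an orientation response.

So, given your supposition, I expect a higher upstream-facing fraction at 0.2 cm/s than at 0.1 cm/s. Before flow, both should be near chance, for example about 25% if upstream means within 45° either side. After flow, the faster groups should show the larger rise from that baseline. The gap could be modest at such gentle speeds, and I would not assume that doubling the speed doubles the response.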